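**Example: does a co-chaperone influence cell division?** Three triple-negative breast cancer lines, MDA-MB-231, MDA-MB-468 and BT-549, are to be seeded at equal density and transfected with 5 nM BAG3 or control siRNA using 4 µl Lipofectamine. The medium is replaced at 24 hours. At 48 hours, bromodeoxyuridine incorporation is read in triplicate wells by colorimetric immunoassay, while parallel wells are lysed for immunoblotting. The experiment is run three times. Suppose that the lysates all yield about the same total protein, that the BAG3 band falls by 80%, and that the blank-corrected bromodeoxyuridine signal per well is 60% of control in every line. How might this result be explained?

Let's write the signal as the number of cells in a well multiplied by the average label incorporated per cell. Either could fall, and because BAG3 supports survival, we should consider whether knockdown has simply killed cells.

For cell loss alone to explain the result, we would need about 40% fewer cells. After equal seeding, that should give substantially less protein in the parallel wells, yet the yields are about the same. The survivors would each need roughly two-thirds more protein to conceal the loss, in all three lines. That is unlikely, so although we cannot exclude a little death, it is a poor explanation for this drop.

Should slower division also have reduced the protein? It would eventually, but knockdown takes time to develop, and cells delayed in G1 can keep growing. DNA synthesis can therefore fall well before total mass does.

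We would read this as roughly 40% less DNA synthesis in a similar amount of cells, most likely because fewer are in S phase or replication is slower. That fits a role for BAG3 in cell-cycle progression, with an independent siRNA or rescue being the usual confirmation that the effect belongs to BAG3 itself.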